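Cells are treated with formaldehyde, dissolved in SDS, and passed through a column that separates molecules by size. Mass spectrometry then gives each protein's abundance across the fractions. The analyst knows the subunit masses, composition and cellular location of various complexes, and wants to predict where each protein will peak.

Elution reflects the particle that survives extraction. Because SDS breaks noncovalent contacts, that particle is a protein plus whatever is covalently attached. Thus R, apparent mass divided by monomer mass, approaches one when links are scarce, regardless of assembled size. Linking depends on local access and chemistry, so measure R for a known complex in each compartment before predicting from assembled masses. Even after heavy fixation, expect R near one for small mitoribosomal subunit proteins and most of matrix-facing Complex I. This matrix pattern is thinly supported, so check against a native separation.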